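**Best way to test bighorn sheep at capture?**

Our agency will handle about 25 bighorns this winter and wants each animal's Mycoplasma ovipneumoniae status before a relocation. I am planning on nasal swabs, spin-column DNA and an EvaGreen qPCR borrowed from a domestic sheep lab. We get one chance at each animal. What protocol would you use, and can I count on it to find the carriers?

**Best answer**

Add a nasopharyngeal swab wherever your veterinarian can take one safely. In domestic sheep, that means passing a long cotton swab roughly 5 cm beyond nasal depth. Run all extracts straight and at 1:10 in PCR-grade water, 2 µl per 20 µl reaction, accepting correct-melt amplification in either well.

With QIAamp DNA Mini extracts from domestic sheep and one SsoFast EvaGreen assay, an unidentified inhibitor makes straight nasal DNA miss most carriers. Treat that as a risk to check in bighorns.

Is the fix certain? No. It improves detection in domestic sheep but can still miss about a quarter of infections, and its benefit in your species isn't established.

To check, add about 100 target copies to extra wells of negative extracts at both strengths, and to clean buffer. A lost or clearly delayed spike shows inhibition. If 1:10 doesn't restore it, dilute further, re-extract or switch assays.

Whatever that shows, put negative nasopharyngeal extracts through conventional 16S or nested rpoB PCR, and sequence any product, before approving animals to move.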